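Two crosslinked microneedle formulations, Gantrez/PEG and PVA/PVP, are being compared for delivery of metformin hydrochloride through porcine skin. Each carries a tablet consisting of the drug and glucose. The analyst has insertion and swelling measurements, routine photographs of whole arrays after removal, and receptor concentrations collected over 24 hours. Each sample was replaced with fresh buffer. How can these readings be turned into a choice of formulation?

Receptor concentrations arise as the needles absorb fluid, the tablet dissolves, and drug diffuses through the swollen gel and skin. The gel therefore meets every tablet ingredient. When the tablet is rich in hydroxypropyl-β-cyclodextrin, that exposure can cost Gantrez/PEG its tips. These tablets contain only metformin hydrochloride and glucose, so that cause is absent, and the arrays came out whole. The usual permeation comparison applies.

At any sampling time, the receptor holds its concentration multiplied by its volume. Each earlier sample also removed some drug, which must be added back. Cumulative permeation is thus Q = V × C + v × S, where V is receptor volume, C is the current concentration, v is sample volume and S is the sum of all earlier sample concentrations.

Divide Q by the patch area and plot it against time. The slope of the linear region gives flux, while 100 × Q / dose gives the percentage delivered. Calculate both for each cell, and choose the formulation that meets the delivery target consistently across replicates.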